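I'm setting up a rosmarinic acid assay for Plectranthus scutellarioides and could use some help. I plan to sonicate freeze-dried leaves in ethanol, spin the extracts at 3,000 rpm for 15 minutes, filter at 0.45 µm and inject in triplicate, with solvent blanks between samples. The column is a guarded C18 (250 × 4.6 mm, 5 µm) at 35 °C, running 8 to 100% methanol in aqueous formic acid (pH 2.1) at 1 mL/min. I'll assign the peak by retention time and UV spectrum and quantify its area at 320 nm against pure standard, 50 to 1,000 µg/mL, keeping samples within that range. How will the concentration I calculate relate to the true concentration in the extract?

Your calculated concentration should closely match the true concentration in the injected extract, probably within a few percent, provided you allow for the standard's purity and any dilution.

The thing to weigh with a crude extract is whether something else hides under the peak. To matter, it would have to elute at the same time and absorb appreciably at 320 nm compared with rosmarinic acid. In this plant, rosmarinic acid is normally the dominant phenolic, and it absorbs strongly there. A broad gradient on a 250 mm column separates it well from caffeic acid and chlorophylls, while pH 2.1 keeps it largely un-ionized and its peak sharp. At 50 µg/mL and above, a trace of overlapping material would add little area, and a substantial flavonoid overlap would tend to distort the spectrum you are already checking.

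UV detection also has no equivalent of ion suppression, so the compound responds the same way in extract and standard. You can read the mean peak area directly from your external calibration line.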